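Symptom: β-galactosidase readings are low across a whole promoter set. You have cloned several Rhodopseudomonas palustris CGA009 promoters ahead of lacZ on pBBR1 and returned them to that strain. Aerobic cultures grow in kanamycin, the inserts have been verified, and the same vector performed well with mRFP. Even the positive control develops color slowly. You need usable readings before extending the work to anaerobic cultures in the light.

Most people first double the kanamycin, but this slows growth with no demonstrated benefit. Change the marker instead, using gentamicin at 300 µg/mL. Although kanamycin holds pBBR1-mRFP well, switching to lacZ or an RSF1010 origin can leave most cells apparently without plasmid. Poor killing is a plausible, unconfirmed explanation. Confirm the repair before recloning everything.

1. Challenge wild type with each drug under your assay conditions. Note when growth ceases, spread on nonselective plates, and wait ten days. Expect gentamicin to act in about half a day, while kanamycin may take over a day and leave survivors.
2. Reverse the marker cassette or put an rrnC or tonB terminator between it and the reporter. Read-through can inflate apparent promoter activity severalfold.
3. Try out your final combination of origin, marker and lacZ. A fluorescent stand-in can conceal the fault.
4. Make the decisive measurement by qPCR on total DNA from mid-exponential cells. With standard curves at 90–110% efficiency, calculate marker copies divided by copies of chromosomal dxs. Anything less than one means the plasmid is poorly kept.
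5. If you also use fluorescent versions, count dark cells by flow cytometry, since bulk readings mask them. Roughly a fifth can be dark even when pBBR1 is well maintained. Compare separate transformants and revived stocks.
6. Recheck in phototrophic cultures, where copy number can shift greatly. Use the enzyme assay or RT-qPCR, because common fluorescent proteins require oxygen.

If maintenance stays poor, consider integration into the native plasmid. This keeps dark cells scarce aerobically even without drug, but verify segregation phototrophically, where it depends on the site.

This advice rests on limited replication in one strain, and gentamicin's maintenance advantage in the light is inferred, so do not skip step 6. Any kanamycin construct that passes can stay in use.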